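An oyster injected with supposedly virus-free filtrate can die about as readily as one given the unfiltered material. The membrane holds back most of the virus, but the little that passes is probably enough for maximum mortality. Count only deaths, and you would think the filter had done nothing.

Now consider proteins in the membrane patches called lipid rafts. In warm detergent, both firmly and weakly associated proteins dissolve, and in cold detergent both stay put. You see the difference only in between. In each case, the readout has hit its limit while the quantity underneath still varies.

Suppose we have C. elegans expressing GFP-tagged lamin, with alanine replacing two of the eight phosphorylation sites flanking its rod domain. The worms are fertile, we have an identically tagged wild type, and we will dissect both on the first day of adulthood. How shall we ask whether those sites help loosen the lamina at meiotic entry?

Notice that we are removing only part of an input. If the remainder drives our assay to its limit, we will see nothing. You might reach for detergent, which strips lamin from early meiotic nuclei. But the six remaining sites are like the leaked dose, probably sufficient, and the wash is like the warm extraction. We could wrongly declare our two sites irrelevant.

For rafts, you adjust the temperature. Here the remedy, known from only a few mutants, is a second measurement. A two-site mutant can extract much like wild type while largely losing the normal shift of lamin from rim to interior.

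So extract some gonads, and give equal weight to unextracted ones. Take single equatorial planes, since projections mix the compartments. Subtract background and calculate rim over interior. Then divide each gonad's transition-zone mean by its mitotic mean. Wild type should come out below one. If the mutant sits reliably nearer one, the sites contribute, even with normal extraction.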